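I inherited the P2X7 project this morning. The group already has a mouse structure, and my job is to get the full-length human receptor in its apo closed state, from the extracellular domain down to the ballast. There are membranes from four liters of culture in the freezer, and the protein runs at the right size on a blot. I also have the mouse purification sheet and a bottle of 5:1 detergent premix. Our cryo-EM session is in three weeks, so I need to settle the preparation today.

I should extract in 40 mM dodecyl maltoside (DDM) with 17 mM cholesteryl hemisuccinate (CHS), roughly double the 8 mM used for mouse. Human P2X7 is more sensitive to sterol supply. If I copied the sheet, I could get convincing extracellular and transmembrane domains with little or no cap, C-cys anchor or ballast, and I might not find out until reconstruction.

The stock therefore deserves most of my attention. I need about 2:1 DDM to CHS by weight, so the premix falls well short. For a 100 mL extraction, I will weigh out 2.04 g DDM and 1.03 g CHS Tris salt and sonicate until everything dissolves, before thawing any membranes.

Then I will homogenize in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol, add the stock and make up the volume. The conventional 90 minutes of mixing and one hour at 186,000 × g will do, both at 4 °C.

The column buffers can stay as they were for mouse. I will use Tris-buffered saline with 5% glycerol, 1 mM DDM and 0.2 mM CHS for affinity purification, followed by 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM for size exclusion.

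I will classify the first particles in 3D, looking for classes that match except for their cytoplasmic density, and record the fraction that is complete. If many lack that density although the gel shows intact protein, I will reconsider CHS before calling the region flexible.

I should remember that 17 mM rests on qualitative observations, with no established minimum or optimum. Extra sterol might stiffen the micelle around the palmitoylated anchor, but that is only a guess. The complete fraction will be my way of comparing batches.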